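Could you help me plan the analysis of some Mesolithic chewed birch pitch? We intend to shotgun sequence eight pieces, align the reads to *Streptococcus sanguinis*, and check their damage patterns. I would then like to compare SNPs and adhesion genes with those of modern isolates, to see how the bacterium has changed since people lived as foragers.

First establish which streptococci each piece holds, because good coverage and damage can come from an ancient relative of your target. In calculus, other Tannerella species map to *T. forsythia*. The reach of that problem in other oral genera is still uncharted, so test it in your material.

Assemble de novo, cluster the genomes with references across *Streptococcus* at 95% average nucleotide identity, and build a phylogeny. Clusters should follow clades and be unrelated to genome quality. Several oral genera need 93–95% to keep a species together.

Next, map every piece, including those that fail to assemble, to *S. sanguinis* alone and then alongside its relatives. Compare where reads go and their mismatch rates, leaving out damage.

If many move and fit better, map against every species cluster, including oral metagenome-assembled genomes, and make separate SNP alignments. Flag mixtures, since this correction is unproven. Check missing adhesion genes against short reads, bearing in mind that another streptococcus could supply hits.

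Compare with modern isolates only within a species you have confirmed.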